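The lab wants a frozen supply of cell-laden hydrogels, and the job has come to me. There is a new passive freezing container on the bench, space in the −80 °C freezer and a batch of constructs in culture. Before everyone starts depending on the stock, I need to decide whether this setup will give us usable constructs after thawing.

Most people would accept the stated 1 °C/min and check survival after a day. Yet such containers vary about threefold in cooling time, and that early check can miss lost secretion, halted growth and later death.

I will first record the temperature inside a dummy vial of freezing medium, under our real load, for about four runs. If going from −10 to −40 °C takes far less than 30 minutes, I will insulate and remeasure. Pilot constructs must then show steady viability, rising cell totals and accumulating secretion between 24 and 96 hours, judged beside unfrozen controls.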